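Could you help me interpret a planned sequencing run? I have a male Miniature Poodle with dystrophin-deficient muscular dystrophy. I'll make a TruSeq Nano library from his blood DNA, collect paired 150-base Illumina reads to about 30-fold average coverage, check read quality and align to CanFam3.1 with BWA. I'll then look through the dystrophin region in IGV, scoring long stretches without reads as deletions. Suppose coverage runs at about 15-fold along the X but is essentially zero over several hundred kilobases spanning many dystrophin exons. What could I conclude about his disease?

Calling deletions from missing reads works best in human-like genomes with a good reference, mostly unique sequence and no second copy to fill the gap. Your dog fits those conditions. CanFam3.1 represents the dystrophin region well enough, and he has one X, so 15-fold coverage is expected and a deletion should take it to zero.

I did consider whether library or alignment failure could mimic this. TruSeq Nano uses PCR and can lose very GC-rich segments, while repeats and assembly gaps also leave holes. These usually span hundreds of bases to a few kilobases, however. To mislead you, they would have to erase hundreds of kilobases, including many unique exons, while sparing the flanks. That is implausible, and Poodle divergence from the Boxer reference is far too small to prevent alignment.

You could conclude that he carries a large hemizygous dystrophin deletion, which, given his established protein deficiency, is almost certainly the cause of his disease. A few stray reads in repeats would not change that. Use clipped reads and pairs spanning the gap to locate the breakpoints, then list the missing exons to predict the effect on the reading frame. A junction PCR would confirm the boundaries and let you test whether his dam and female relatives are carriers.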